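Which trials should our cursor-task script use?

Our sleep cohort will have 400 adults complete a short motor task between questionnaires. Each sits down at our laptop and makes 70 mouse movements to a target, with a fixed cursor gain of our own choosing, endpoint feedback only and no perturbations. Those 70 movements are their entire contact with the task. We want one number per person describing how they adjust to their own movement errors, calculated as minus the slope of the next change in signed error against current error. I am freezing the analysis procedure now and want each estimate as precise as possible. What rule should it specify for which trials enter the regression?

My first instinct is to keep everything, since 70 movements give only 69 consecutive pairs and a standard error of roughly 0.12. But that assumes every pair samples the same process. These people have had no practice, and our gain will differ from whatever each uses at home. Even without a programmed perturbation, the opening movements are likely to involve adapting to an unfamiliar mapping.

Does that matter for this slope? My number is essentially one minus the lag-one autocorrelation of error. An opening run of large, shrinking errors of the same sign raises that autocorrelation, and those points have great leverage. They do contain information about learning, but mixing them with settled performance makes the score depend on how far our gain is from each person's usual one. The fit could look more precise while partly measuring computer habits.

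How much should I give up? Someone correcting a fifth of the mismatch per movement retains about 11% after ten movements and 1% after twenty. A slower learner correcting a tenth retains about 35% and 12%. Dropping twenty leaves 49 pairs and raises the standard error to about 0.14, which seems a reasonable price. Individually fitted cutoffs would be noisy with so few trials, and trimming on error size would distort the slope. Fatigue seems unlikely to justify cutting the end of so short a task.

Current error also appears on both sides of the regression, so independent noise alone yields a score of one. That affects interpretation, but no trial selection removes it.

I will treat movements 1–20 as familiarisation for everyone and regress, with an intercept, on all 49 consecutive pairs within movements 21–70, without trimming by error size. I will interpret scores against a no-correction baseline near one. I am fairly confident that early adaptation is a risk worth excluding, though less sure that twenty is the ideal cutoff.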